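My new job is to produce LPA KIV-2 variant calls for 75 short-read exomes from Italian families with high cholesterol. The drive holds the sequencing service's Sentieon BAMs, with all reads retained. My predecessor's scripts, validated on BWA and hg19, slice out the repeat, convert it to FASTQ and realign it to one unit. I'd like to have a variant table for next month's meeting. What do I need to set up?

At first glance I only need to point the scripts at the drive, since they realign everything anyway. But they only realign the slice, and the service's alignment decides what is in it. Converting that slice to FASTQ won't return any reads placed outside it.

This is the very combination known to lose accuracy: KIV-2 exome reads, Sentieon BAMs and a workflow built on BWA. Remapping can win back something like 20 points of F1, the joint measure of precision and recall, which is too much to ignore. Perhaps the aligners split reads differently among the similar kringles, though an option, filter or reference difference could just as well explain it. I'll match the whole pipeline.

So I need my predecessor's exact BWA version, options and hg19 file. I'll convert each complete BAM back to paired reads and map them against the entire genome. The strict boundaries and B-subtype selection stay in the scripts, because remapping doesn't replace them.

I'll queue the 75 alignments first and build the table from those.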